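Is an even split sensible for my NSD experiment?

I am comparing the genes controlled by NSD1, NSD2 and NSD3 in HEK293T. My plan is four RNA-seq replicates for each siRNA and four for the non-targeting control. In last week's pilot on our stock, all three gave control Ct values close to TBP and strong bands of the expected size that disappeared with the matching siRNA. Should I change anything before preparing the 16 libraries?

Best answer: Go ahead with four libraries per arm, since your pilot shows that each siRNA has an enzyme to remove.

An even split goes wrong when the line lacks one of the targets. That is the concern with NSD1 in HepG2, where the message amounts to no more than about 1% of TBP, and a knockdown would probably return only side effects and noise. It is why expression needs confirming in the stock you will actually use. Your transcripts are readily measurable, and your proteins run at the right size and respond to their siRNAs, so that question is settled.

Perform four independent transfections, each containing all four conditions at the same total siRNA concentration. Save lysate from each to confirm depletion and to blot H3K36me2 against total H3. Then sequence and compare each knockdown with the control, including transfection batch in the model. If one knockdown barely moves the mark, compensation by the others is a reasonable hypothesis here. As usual, validate the genes you care most about with another siRNA or rescue.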